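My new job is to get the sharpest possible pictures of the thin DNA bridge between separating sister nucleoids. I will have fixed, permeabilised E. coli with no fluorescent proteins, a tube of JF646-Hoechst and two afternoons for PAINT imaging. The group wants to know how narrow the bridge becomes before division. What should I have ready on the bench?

I would normally reach for PBS, as transient binding supplies the blinking, but that would sacrifice photons I need for such a thin feature. Tris with cysteamine (MEA) makes this conjugate brighter, and its binding events last about as long. My uncertainty should fall, though by less than the third expected with JF503-Hoechst. The advantage is already known in fixed E. coli, so I needn't spend an afternoon confirming it. Each day I'll make up 100 mM Tris, 100 mM MEA and 10 mM NaCl, set the pH to 8.0 last, and image in that.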